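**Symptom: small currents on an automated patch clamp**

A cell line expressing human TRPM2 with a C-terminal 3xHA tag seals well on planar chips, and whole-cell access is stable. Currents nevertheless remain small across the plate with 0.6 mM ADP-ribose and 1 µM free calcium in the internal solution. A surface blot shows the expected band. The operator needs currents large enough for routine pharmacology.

**Likely cause:** Triple HA at this end of human TRPM2 strongly suppresses ADP-ribose currents and almost eliminates H2O2 responses. Surface delivery continues, so the blot cannot clear the construct, and changing chips will not repair it.

**Remedy:** Mutate the plasmid so that translation stops directly after the first HA repeat, then express this version. Expect most function to return.

**Verification:** Run it beside untagged and mock-transfected cells at 0.2 and 0.6 mM ADP-ribose with matched internal calcium. Compare peak current divided by capacitance, because complete recovery is unproven.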